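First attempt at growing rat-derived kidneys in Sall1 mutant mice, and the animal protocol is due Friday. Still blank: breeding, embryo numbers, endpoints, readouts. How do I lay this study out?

Write it as a staged study ending at E13.5. Rat cells colonise mouse kidneys poorly, and embryos with enough for rescue tend not to survive beyond about E14.5. Add Osr1 nulls if possible, since they vacate both nephron and ureteric bud lineages and can support rat kidneys, whereas Sall1 rescue remains unproven. First test two or three labelled rat lines in wild-type hosts, stopping if even strong chimeras lack rat cells in Six2-positive kidney mesenchyme.

Maintain heterozygotes and intercross them, as Sall1 nulls die soon after birth. Include superovulated donors, about six het studs, vasectomised males and CD-1 recipients. Inject six to eight cells per blastocyst and transfer about 15 per recipient.

Assuming 40% fetal recovery, 25% nulls and 50% chimeric embryos, 160 transferred embryos give about eight null chimeras, only some strong. Add 90 for screening, 80 for a mouse ESC rescue control and 30 uninjected. That makes 360 embryos, 24 recipients and about 60 donors at six usable blastocysts each. Request 20% extra, and budget Osr1 separately.

Allow no live births, so that no pup suffers renal failure. Specify surgical analgesia, fetal euthanasia and daily checks, with humane endpoints for wound breakdown, bleeding, persistent hunching or 15% weight loss.

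Score resorptions, kidney size, ureter connection and donor contribution to nephron progenitors, genotyping with mouse-specific primers. Plot kidney number against tail chimerism by flow. Failure below roughly a third rat cells is inconclusive, and Sall1 hosts may need more. For nephron differentiation, culture kidneys on filters for five to seven days. Expect collecting ducts and vessels to be largely host in Sall1 nulls. Include rat progenitor injection into fetal kidney explants as a fallback now, to save an amendment. Mouse cells in Sall1-null rats also work.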